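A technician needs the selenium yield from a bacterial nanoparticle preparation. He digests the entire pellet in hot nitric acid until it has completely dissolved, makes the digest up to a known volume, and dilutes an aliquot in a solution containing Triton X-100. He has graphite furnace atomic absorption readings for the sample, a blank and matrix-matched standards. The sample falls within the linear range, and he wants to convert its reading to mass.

Blank-corrected absorbance A is proportional to selenium concentration, so with calibration slope k, concentration is A/k. Multiplying by dilution factor D and digest volume V gives mass = ADV/k.

Detergent would complicate matters for intact, naturally capped particles. Triton can clump those more than boiling SDS despite removing less cap, while SDS preserves size inconsistently. Evidence across laboratories is mixed, so anyone treating intact particles should check coating and clumping separately. Here, digestion destroyed the particles before Triton arrived, leaving nothing to aggregate. He should use the ordinary calibration.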